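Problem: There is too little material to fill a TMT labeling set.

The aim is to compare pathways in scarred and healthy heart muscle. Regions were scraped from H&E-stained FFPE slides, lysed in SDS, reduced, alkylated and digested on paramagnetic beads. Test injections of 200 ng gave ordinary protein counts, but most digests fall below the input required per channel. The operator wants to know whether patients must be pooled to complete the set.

Likely cause: Reducing and alkylating while the stain is still in the lysate can cut peptide output by up to about 80%. Eosin may be responsible. Your test injections looked healthy because loading a fixed mass conceals how little was made.

Remedy: Hold off on pooling, and prepare remaining sections in a different order. Extra washes are unlikely to save material that is already alkylated.

De-crosslink in 2% SDS, 300 mM Tris, pH 8, with no DTT or iodoacetamide. Capture the protein on ten times its mass of beads using 2.5 volumes of acetonitrile. Give two 70% ethanol washes and one acetonitrile wash. With the cleaned beads in 50 mM ammonium bicarbonate, apply 10 mM DTT, then 20 mM iodoacetamide, and digest. Clean the peptides thoroughly, since ammonium ions compete for TMT reagent.

Verification: This fix has not been established for heart. Try both orders on spare stained and unstained tissue of equal size, and read the yields by fluorescence. Stained tissue that was cleaned first should roughly match unstained tissue. Recalculate your channel inputs from those figures.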